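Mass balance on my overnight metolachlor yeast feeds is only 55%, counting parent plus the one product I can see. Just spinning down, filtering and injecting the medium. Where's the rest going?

Most of it is probably in the pellet you're discarding, since metolachlor is lipophilic enough (log P about 3) to partition into cells. I'd check these in order:

1. To recover material from the cells, extract the pellet twice with acetonitrile and glass beads. If that closes the gap, routinely mix whole culture with an equal volume of acetonitrile, bead-beat, spin and inject.

2. The filter or plasticware may be binding it. Compare filtered and spun-only portions of one supernatant, and rinse an emptied culture vessel with solvent. If either shows a loss, skip filtration or switch to glass accordingly.

3. You may be missing products, especially glutathione conjugates, which chloroacetanilides readily form. Run both fractions by positive-mode LC-MS from 5% organic, looking for the glutathione and cysteine conjugates at m/z 555 and 369. Both have lost chlorine, so a chlorine isotope search will miss them. If your yeast expresses a P450, check m/z 314 too, since a hydroxylated aryl methyl group may oxidize further to the carboxylic acid overnight.

4. Your product may be under-read if you're using the parent's calibration, particularly by MS. Use an authentic standard or cross-check by UV.

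In the next feed, include medium alone, heat-killed cells and live empty-vector cells, extracting each whole at time zero and the next morning. Low recovery at time zero points to sample handling, loss without cells to the vessel, and loss only with live cells to metabolism.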